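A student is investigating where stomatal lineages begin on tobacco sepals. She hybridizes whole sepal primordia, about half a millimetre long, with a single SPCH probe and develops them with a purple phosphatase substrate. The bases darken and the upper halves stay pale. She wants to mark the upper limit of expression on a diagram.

**Can she place the limit where the purple stops?**

Not yet. Colour detection can overlook solitary expressing cells, making a domain look too short.

**What should she do, given that she has only one probe?**

She should still switch to fluorescence, using peroxidase-linked antibodies and fluorescent tyramide. After two days in ClearSee with 1% Calcofluor White, she should image entire sepals confocally and find the highest cells containing clustered dots.

**Must the limit move?**

No. The evidence is slight and comes from leaves, so she should compare both methods alongside sense controls.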